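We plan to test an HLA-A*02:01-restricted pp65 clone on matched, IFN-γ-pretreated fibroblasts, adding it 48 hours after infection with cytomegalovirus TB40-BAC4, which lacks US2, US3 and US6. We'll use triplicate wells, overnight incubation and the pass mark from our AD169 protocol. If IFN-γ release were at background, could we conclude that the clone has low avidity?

**Best answer:** Your pass mark treats one laboratory lineage as normal, so its quirks get charged to whatever you test. Cricket researchers face this when a control colony already carries a clock-gene deletion, making knockouts look ineffective.

AD169's quirk is abundant pp65, which probably hides suppression by US11, an evasion protein that TB40-BAC4 retains. You might therefore discard a good clone.

Clones that recognise AD169 can give background in your design, despite pretreatment and the missing genes, so a blank wouldn't establish low avidity. Measure that by peptide titration. Other labs' findings are mixed, and engineered cells added at infection can respond, so check both strains side by side, assay TB40-BAC4 supernatants undiluted, and pilot timing, dose and effectors separately.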